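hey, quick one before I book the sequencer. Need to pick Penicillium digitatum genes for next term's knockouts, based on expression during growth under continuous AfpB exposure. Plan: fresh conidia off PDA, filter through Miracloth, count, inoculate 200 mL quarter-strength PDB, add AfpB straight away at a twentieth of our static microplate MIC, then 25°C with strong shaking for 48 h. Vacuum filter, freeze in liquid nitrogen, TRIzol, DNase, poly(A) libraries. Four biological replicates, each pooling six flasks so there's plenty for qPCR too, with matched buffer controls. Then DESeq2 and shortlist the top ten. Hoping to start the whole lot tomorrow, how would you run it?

Your extraction and library steps look sound. Fungal messenger RNA suits poly(A) selection, frozen mycelium works with TRIzol once ground, and Miracloth removes hyphal fragments from the inoculum. Pooling six flasks is fine because you still have four independent pools. Quarter-strength PDB is also sensible, since richer, saltier media can weaken cationic antifungal proteins.

The weak point is carrying the dose over from the plate. An MIC transfers best when a compound stays dissolved and in large excess over the cells, and when the cells grow similarly in both formats. AfpB is a cationic protein that binds fungal surfaces and is taken up, while your fungus forms a settled mat in wells and clumps or pellets in shaken flasks. Freely suspended germinating conidia could be much more sensitive, so even a twentieth of the MIC might leave almost nothing to harvest. Alternatively, adsorption to glass, the churning air interface and 48 hours of accumulating biomass could remove most of a small dose, leaving you sequencing a recovered culture.

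I can't tell which effect would dominate from these details. Either could spoil the shortlist, because strongly delayed cultures would differ from controls mainly in age and nutrient supply, while recovered ones would say little about continuous exposure. Buffer controls would not correct either problem, and you would have committed 48 flasks and a lot of protein.

I am fairly sure the dose is too uncertain to launch everything tomorrow, so I would run one pilot first. Use the exact flasks, volume, inoculum and shaking, with buffer, your planned dose and doses roughly threefold and tenfold either side. At 48 hours, compare dry weight and morphology, and check for remaining AfpB by immunoblot if you can. Choose a dose that leaves a modest but clear growth reduction with ample mycelium, then book the sequencer and run the rest unchanged.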